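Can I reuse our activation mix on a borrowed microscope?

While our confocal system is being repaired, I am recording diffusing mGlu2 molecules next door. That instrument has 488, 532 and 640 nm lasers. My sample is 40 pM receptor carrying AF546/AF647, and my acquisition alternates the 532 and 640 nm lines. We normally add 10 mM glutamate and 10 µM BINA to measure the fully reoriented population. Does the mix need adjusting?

No, use it as it is. BINA's fluorescent background becomes a concern under 488 nm illumination. For AF488 bursts, people should cut it to 1 µM, which keeps events distinguishable and still supports full reorientation with saturating glutamate. Your acquisition never uses that line, and 10 µM works with AF546 at 532 nm. Take the ordinary blanks for an unfamiliar instrument and collect your bursts. For each condition, subtract each channel's background rate multiplied by burst duration, apply that microscope's correction factors, and fit the populations as you normally would.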